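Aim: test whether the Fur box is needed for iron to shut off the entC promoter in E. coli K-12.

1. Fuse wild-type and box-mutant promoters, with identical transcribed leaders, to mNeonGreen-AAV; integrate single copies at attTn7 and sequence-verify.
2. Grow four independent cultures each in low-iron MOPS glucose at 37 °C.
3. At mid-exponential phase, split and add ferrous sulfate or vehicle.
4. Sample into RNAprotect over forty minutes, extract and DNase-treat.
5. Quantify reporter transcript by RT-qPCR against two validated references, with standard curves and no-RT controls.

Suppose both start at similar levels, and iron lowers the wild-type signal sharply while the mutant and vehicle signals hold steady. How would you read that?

We expect iron-loaded Fur to bind the box and block transcription, so let's see whether anything else could produce this pattern.

Reporter persistence would matter if we measured fluorescence, since maturation and degradation of the AAV-tagged protein would blur the response. Here we measure RNA, which in E. coli typically turns over within minutes. Forty minutes is ample, and RNAprotect limits changes after sampling.

Could iron be destabilizing the message instead, perhaps through the small RNA RyhB? Both constructs have the same leader and coding sequence, so an effect on the transcript should appear in both. The steady mutant signal argues against that, and also against a general effect of iron on growth or the reference genes.

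Fur boxes often overlap core promoter elements, so the mutation might have killed the promoter, leaving a flat background. But the mutant starts at about the same level as a wild type that then falls sharply, so it is active and has room to fall. Similar starting levels also make sense if low iron has already released Fur. Contaminating DNA could give a flat signal, but DNase treatment and the no-RT controls cover that. Readthrough from the chromosome is an unlikely explanation too, since both constructs occupy the same site.

Finally, ferrous iron oxidizes in aerated medium, but the wild-type response shows that enough reached the cells, and the vehicle arm shows that splitting the culture did not cause the drop.

I would read this as strong evidence that the Fur box is needed for iron to shut off this entC promoter under these conditions and over this period. Fur is very likely the protein responsible, although the experiment directly tests the site. None of these risks holds up well enough to warrant a change, so we can go ahead as planned.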